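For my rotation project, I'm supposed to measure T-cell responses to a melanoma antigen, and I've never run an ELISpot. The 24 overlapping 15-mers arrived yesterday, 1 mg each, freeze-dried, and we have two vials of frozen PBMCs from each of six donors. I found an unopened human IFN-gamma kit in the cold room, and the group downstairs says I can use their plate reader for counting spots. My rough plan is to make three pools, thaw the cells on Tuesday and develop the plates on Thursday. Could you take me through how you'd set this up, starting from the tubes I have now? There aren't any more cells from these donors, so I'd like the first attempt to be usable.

Your schedule works, but rehearse with spare PBMCs first. Confirm that the reader images spots and the kit is an in-date ELISpot.

- Dissolve each peptide in 50 µL DMSO. Combine equal volumes into three pools of eight (2.5 mg/mL per peptide) and freeze aliquots at -80°C.
- On Tuesday, thaw one vial per donor and rest overnight. Coat the plates unless precoated.
- On Wednesday, block, recount and plate 250,000 live cells per well in triplicate with 2 µg/mL per peptide. Include matched DMSO and PHA controls, allowing four million cells per donor.
- Incubate undisturbed for 18 to 24 hours, develop on Thursday and count dry.

Predefine positivity, for example twice background and ten extra spots. Melanoma responses are often undetectable directly, so save the second vials for a 10 to 12 day peptide expansion.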